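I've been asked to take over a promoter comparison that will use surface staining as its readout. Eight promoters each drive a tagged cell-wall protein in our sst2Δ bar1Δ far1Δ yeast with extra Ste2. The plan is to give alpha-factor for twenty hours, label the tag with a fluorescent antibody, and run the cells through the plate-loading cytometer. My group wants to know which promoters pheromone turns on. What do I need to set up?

I need a constitutive promoter driving the same tagged protein. In these cells, twenty hours of pheromone can roughly triple even constitutive display, so brighter staining alone won't establish regulation. I'll treat that control identically and subtract background using stained, tag-free cells from each condition. If the control climbs, I'll try each cell's fluorescence divided by its side scatter, then take treated over untreated. That may or may not bring the control back to about one, so I'll look before scoring anything. The control strain goes on my build list first.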